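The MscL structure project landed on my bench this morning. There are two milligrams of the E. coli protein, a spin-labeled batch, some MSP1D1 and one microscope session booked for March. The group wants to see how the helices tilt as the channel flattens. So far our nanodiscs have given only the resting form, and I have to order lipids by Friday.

I am ordering DSPC. A short chain looks right for a flatter protein, yet thickness in ordinary bilayers is a poor guide inside a scaffold. There, DMPC and DOPC keep MscL resting, while longer, saturated DSPC favors expansion. I will mix at room temperature, about thirty degrees below its melting point, and remove detergent overnight at 4 °C. Since nobody is sure why this works, the labeled batch goes through DEER first. I will use the March session if DSPC repeatedly shifts distances further from the closed prediction than DOPC does.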